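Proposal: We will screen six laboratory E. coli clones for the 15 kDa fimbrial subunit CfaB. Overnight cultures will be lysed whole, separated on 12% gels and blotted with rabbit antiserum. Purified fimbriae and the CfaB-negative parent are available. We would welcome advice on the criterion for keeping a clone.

Review: Any criterion here involves comparing a crude sample with a refined one. Whatever accompanies a molecule can influence its behaviour in a separation, so a difference between mixtures can pass for a difference between molecules. Your clones' CfaB will travel with everything else in the cell, whereas the standard will not, and insisting that they line up could cost you all six clones.

The direction is known for this protein: lysate slows CfaB, placing it above the identical purified subunit. The size of the shift is not well established, so put a standard mixed into lysate on the first gel. Add purified fimbriae to parent lysate before the sample buffer, matching the clones in growth conditions, cell equivalents and approximate band intensity. Load this beside the clones, with fimbriae alone and parent alone. Set your tolerance from repeat runs, and keep clones whose band is level with the spiked standard and absent from the parent.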